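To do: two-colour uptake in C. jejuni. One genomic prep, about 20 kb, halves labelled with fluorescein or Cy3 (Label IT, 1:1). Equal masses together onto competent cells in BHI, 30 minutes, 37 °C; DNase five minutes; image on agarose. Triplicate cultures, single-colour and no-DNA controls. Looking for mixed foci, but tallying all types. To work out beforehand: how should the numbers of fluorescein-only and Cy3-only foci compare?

Your two halves share their sequence, length distribution and the methylation that C. jejuni recognises for uptake, so equal masses supply about equal numbers of eligible molecules. If the tally misled you despite good controls, I would work backwards first to detection. Fluorescein bleaches faster, dims in acid and competes with more autofluorescence. Controls could show convincing green foci while faint ones were missed, turning some mixed foci into apparent Cy3-only foci.

That would require a sizeable share of foci to sit near the detection limit. At this labelling ratio, however, a 20 kb molecule should carry roughly several hundred dyes, so even one should be visible. Periplasmic pH largely follows the surroundings, so a suitably buffered pad and brief exposure should preserve ample signal.

One step earlier, the dyes might affect uptake differently, with a preference appearing only in competition. But both use the same attachment chemistry and leave most bases unmodified. A modest bias is possible, but there is no clear reason to expect a large one, and serious impairment should show in your single-colour controls.

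Expect approximately equal numbers of fluorescein-only and Cy3-only foci. Frequent uptake of several molecules into one focus would increase the mixed class while reducing both single-colour classes equally. Buffer the pad near pH 7.5, focus in transmitted light, image fluorescein first, and set thresholds and bleed-through corrections from your controls. If a consistent imbalance appears, check labelling density, DNA recovery and detection before interpreting it as selective uptake.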